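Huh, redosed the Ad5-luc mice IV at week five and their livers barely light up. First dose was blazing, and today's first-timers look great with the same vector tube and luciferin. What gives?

That's almost certainly anti-Ad5 immunity from the first dose. By week five, mice have strong neutralising antibodies against the capsid, which stop IV vector from transducing hepatocytes. Your bright first-timers effectively clear the vector, luciferin and imager.

T cells against adenoviral proteins or luciferase may contribute by eliminating transduced cells, but that usually gives an early signal that fades over days. Darkness from the first day points to antibodies. Missed tail vein injections are unlikely across a whole group, though a glowing tail would give them away.

To confirm, heat-inactivate serum from both groups, ideally collected before this dose, and incubate dilutions from 1:20 with Ad5-luc for an hour at 37 °C. Add the mixtures to A549 cells and read luciferase the next day. Only previously dosed sera should block strongly. If they don't, measure liver vector genomes by qPCR to separate failed delivery from lost expression.

For a working second dose, switch to a serologically distinct capsid, checking its liver tropism, or use AAV8 or mRNA lipid nanoparticles if you just need liver expression. If it must be Ad5 twice, use Rag-deficient mice or block the response during the first dose, for example with anti-CD40L. Waiting a few more weeks won't help, and I wouldn't raise the dose, because high IV doses can be acutely toxic in immune mice.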